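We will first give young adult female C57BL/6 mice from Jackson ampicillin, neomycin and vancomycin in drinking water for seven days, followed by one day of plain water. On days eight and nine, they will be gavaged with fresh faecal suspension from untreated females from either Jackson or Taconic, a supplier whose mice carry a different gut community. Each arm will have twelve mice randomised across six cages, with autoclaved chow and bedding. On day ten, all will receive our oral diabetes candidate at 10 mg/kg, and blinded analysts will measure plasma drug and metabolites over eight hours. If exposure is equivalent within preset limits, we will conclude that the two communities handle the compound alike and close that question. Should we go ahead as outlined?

Equivalent exposure is informative only if the two arms carry their intended communities when the drug is given. Seven days of antibiotics leave a depleted gut, and dosing comes just one day after the last gavage. At that point fast growers are expanding into vacant space, while slower anaerobes and organisms that depend on their neighbours' products lag behind. Transplanted communities generally take weeks to settle. Both arms could therefore hold similar early colonisers and lack the very organisms that distinguish the donors' handling of the compound.

Antibiotic carryover could add to this. Oral vancomycin and neomycin are poorly absorbed, and treatment enlarges the caecum and slows transit. One day of plain water may leave enough to suppress sensitive members of both inocula, again making the arms more alike.

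The host is also still recovering. Microbial depletion alters bile acids and the expression of intestinal and hepatic drug-metabolising enzymes. Any donor-specific effect on absorption or clearance requires colonisation first and a tissue response afterwards, so on day ten both arms may mainly reflect their shared antibiotic history. Cage effects are less troubling. Cagemates exchange microbes by eating faeces, but six cages per arm provide independent replication, and autoclaved supplies limit outside introductions.

The first three effects all tend to shrink a real difference, which is particularly dangerous in an equivalence test. Blinding and preset limits cannot distinguish two communities that behave alike from two that have not yet established. False equivalence is a substantial risk, although whether this compound is actually sensitive to the communities remains unknown.

The study should not go ahead on this schedule, since it is very unlikely that the communities will have settled by day ten. Dosing should move to about three or four weeks after transfer, and should proceed only once faecal profiling shows that bacterial load has recovered and that each arm resembles its own donors and differs from the other.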